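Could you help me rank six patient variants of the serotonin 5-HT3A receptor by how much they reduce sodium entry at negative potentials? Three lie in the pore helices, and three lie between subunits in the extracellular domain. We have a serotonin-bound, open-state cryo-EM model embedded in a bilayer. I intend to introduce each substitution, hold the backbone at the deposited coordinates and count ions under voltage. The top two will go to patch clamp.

Your ranking depends on getting wild-type entry right. Sodium may arrive mainly through lateral fenestrations between subunits, which can be too narrow in a structure with an open pore. Freezing them can cut inward current severalfold, masking pore variants and distorting interface effects.

Relax the receptor first. Hold the backbone at 5 kcal/mol/Å² for 5 ns, release over 20 ns and equilibrate for 25 ns. Then run four 1 µs replicates without voltage or backbone restraints, tethering serotonin at 0.25 kcal/mol/Å². Once domain RMSDs, hydration and opening radii plateau, pick at least two frames with wet pores and typical fenestrations, before seeing currents.

Restrain each to itself at 5 kcal/mol/Å². Run three or more 150 ns replicates at 0, ±100 and ±250 mV, with the field equal to voltage divided by box height. Check inward and outward slopes separately against recordings, keeping the deposited model as a control.

Only then build your variants. This remedy has had little testing and can overshoot outward conductance, so favor rankings that hold across frames.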